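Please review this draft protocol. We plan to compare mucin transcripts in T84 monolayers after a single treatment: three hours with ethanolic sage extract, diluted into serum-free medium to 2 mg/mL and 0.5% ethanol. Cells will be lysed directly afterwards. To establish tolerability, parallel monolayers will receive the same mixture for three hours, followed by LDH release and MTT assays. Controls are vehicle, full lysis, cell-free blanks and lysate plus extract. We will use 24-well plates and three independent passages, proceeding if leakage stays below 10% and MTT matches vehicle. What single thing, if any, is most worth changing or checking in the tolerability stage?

The tolerability stage needs to show that the cells are intact and metabolically active at the moment you extract RNA. Your parallel monolayers receive the same mixture for the same three hours, so they test exactly that condition. Toxicity appearing the next day would matter for a recovery or repeated dosing experiment, but your cells will already have been lysed.

The main concern at 2 mg/mL is that sage phenolics could make damaged cells look healthy. They can inhibit or precipitate LDH, hiding leakage, but your lysate plus extract control would reveal that as lost activity relative to full lysis. They can also reduce MTT without cells, and the extract's colour can add absorbance, which is what cell-free blanks containing the mixture will detect. Some extract could cling to the monolayer and escape that correction. However, to conceal substantial killing, its signal would have to replace the lost cellular signal closely enough to match vehicle, while the independently controlled LDH assay also missed the damage. That is an unlikely combination.

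Ethanol at 0.5% and three hours without serum are mild conditions for T84 cells, and the vehicle control shares both. Omitting serum also removes a major source of background LDH. The extract might loosen tight junctions or provoke a stress response without killing cells, but either would be part of its biological effect. Those possibilities bear on the mechanism of any mucin change, and you are not claiming preserved barrier function. Three independent passages are reasonable for detecting the overt toxicity that would undermine the transcript comparison.

I see little risk of this design passing a substantially cytotoxic treatment, and nothing that warrants a change or an extra check. Run it as drafted and proceed if your criteria are met.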